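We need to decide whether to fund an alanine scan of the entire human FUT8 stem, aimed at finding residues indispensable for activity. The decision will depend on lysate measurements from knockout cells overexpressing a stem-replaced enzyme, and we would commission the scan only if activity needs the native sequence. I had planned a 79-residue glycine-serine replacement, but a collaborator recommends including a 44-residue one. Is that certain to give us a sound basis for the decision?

For activity in this system, yes. Overexpressed human FUT8 is fully active per amount of enzyme with a 44-residue glycine-serine stem. With your original construct alone, you would see roughly half of normal activity and pay for a search for indispensable residues that the enzyme can do without. A very short linker would push you toward the same mistake, as it leaves almost no activity.

Put both lengths into the knockout cells, with wild type and empty vector, and repeat for three independent transfections. Normalize lysate activity to all the enzyme present, clipped forms as well. That correction matters because the 44-residue protein is less abundant, so its raw activity can look disappointing. Then let the better replacement decide, since a single reproducible full rescue shows that the native sequence is unnecessary for activity under these conditions.

The stem does have other jobs. The shorter replacement is degraded faster, associates more weakly with wild-type enzyme and is partly held in the endoplasmic reticulum, so a scan for those properties would be a separate proposal. Once you confirm the rescue, drop the scan for activity-essential residues.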